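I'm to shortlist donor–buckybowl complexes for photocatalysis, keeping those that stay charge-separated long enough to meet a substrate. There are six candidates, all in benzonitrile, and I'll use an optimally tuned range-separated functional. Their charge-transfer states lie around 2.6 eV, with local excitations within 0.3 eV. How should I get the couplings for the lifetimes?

The familiar worry is that density functional theory puts charge-transfer states far too low, but the tuned functional addresses that.

What I still have to decide is how much of the system each coupling calculation sees. Taking states in pairs would impose a structure, and when an imposed structure is wrong, the quantities left free absorb the error. Neutron reflection has this difficulty when one film structure is fitted to several isotopic mixtures. Deuterium may change what assembles beneath the surface, and insisting on one structure can then distort the fitted layers.

My imposed structure would be the isolated pair, and my free quantity the coupling. Neighbouring excitations probably contaminate the pair's off-diagonal charge difference, which gets multiplied by the 2.6 eV gap. That could swamp a small coupling and make me reject a long-lived candidate.

So the ground state's distance is no protection. Two-state fragment charge difference can overestimate recombination couplings 30- to 100-fold, even for fairly pure states, while separation couplings move at most about threefold either way. Results differ between labs, so I'll check each candidate.

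I'll diagonalize the charge-difference matrix over the ground state and all low-lying local and charge-transfer states, bright ones included. After grouping the eigenvectors into neutral and charge-transfer blocks, I'll transform the Hamiltonian, rediagonalize within each block and read the couplings between blocks. Then I'll add states until recombination settles, compare with the pairwise values, and shortlist on the converged ones.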